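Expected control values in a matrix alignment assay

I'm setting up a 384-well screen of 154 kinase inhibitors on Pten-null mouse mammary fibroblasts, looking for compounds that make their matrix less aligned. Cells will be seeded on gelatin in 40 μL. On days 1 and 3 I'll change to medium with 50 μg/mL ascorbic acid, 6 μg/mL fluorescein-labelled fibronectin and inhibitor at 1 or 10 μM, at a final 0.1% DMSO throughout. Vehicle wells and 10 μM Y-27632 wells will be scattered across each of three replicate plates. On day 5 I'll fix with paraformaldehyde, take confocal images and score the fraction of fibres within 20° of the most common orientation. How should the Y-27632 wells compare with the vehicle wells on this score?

Your score depends on labelled fibronectin being captured by cells, stretched into fibrils and retained through fixation. Unincorporated label mostly leaves with the medium changes and washes, while some binds the gelatin as diffuse background. The fibrils record how the cells were oriented and pulling during assembly. Pten-null fibroblasts tend to build aligned matrix, and inhibiting ROCK weakens the tension and coordination behind that alignment. Since drug and label arrive together on day 1, essentially all the labelled matrix forms under treatment.

The main risk is that fibronectin assembly itself needs contractility, so Y-27632 could leave too few fibres to score. With very few fibres, picking the most common orientation inflates the apparent alignment, while background noise can look random. That would require assembly to be almost abolished. At 10 μM, over four days with fibronectin supplied and presumably serum present, I would expect a thinner, finer network that still provides plenty of fibres per field. Comparing fibre coverage in your control images will confirm this.

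The other place to lose matrix is during medium changes, when a contractile sheet can peel off the gelatin. This would need to affect many vehicle wells to erase the difference, which is unlikely in five days with gentle handling, and it would be obvious in the images.

The Y-27632 wells should therefore score lower than the vehicle wells, making them a reasonable positive control. Random orientations give about 22%, because your window covers 40° of a possible 180°, and selecting the peak raises that slightly. As rough estimates, expect 25–35% with Y-27632 and 40–60% with vehicle, depending on confluence and field size. Record fibre coverage alongside the score so you can distinguish hits that disorganise matrix from those that prevent its formation.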